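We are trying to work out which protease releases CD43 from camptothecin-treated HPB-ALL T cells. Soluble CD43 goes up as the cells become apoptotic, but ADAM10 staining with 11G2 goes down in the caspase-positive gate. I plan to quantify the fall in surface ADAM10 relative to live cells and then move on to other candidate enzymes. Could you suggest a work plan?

Keep ADAM10 on your list. Apoptotic T cells can look nearly negative with 11G2 while the enzyme is increasingly active. The likely, though unconfirmed, reason is that externalized phosphatidylserine holds the epitope against the membrane.

1. Settle the amount first. Sort intact cells into annexin V-positive and annexin V-negative fractions and check their caspase status. Biotinylate matched numbers on ice with an impermeant reagent, quench and lyse. Compare streptavidin-captured mature ADAM10 on a denaturing immunoblot, controlling for cytosolic contamination and capture without biotin.
2. Repeat the flow staining on cold, unfixed cells, adding a clone to another extracellular site that you have validated against this blot and knockout cells. For each clone, calculate the background-subtracted apoptotic-to-live ratio among dye-excluding cells. Comparable declines support surface loss, whereas a much steeper 11G2 decline supports masking.
3. Look for cleavage using 10 µM marimastat, starting 40 minutes before camptothecin, and for internalization by imaging prelabeled ADAM10.
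4. Measure CD43 release with and without GI254023X. Inhibition would implicate ADAM10 activity without telling you its abundance.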